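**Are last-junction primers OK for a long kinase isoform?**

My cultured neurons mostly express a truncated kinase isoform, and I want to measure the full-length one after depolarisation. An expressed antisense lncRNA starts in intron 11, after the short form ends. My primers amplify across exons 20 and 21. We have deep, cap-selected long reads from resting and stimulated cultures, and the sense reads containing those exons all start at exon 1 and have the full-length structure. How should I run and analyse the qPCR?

**Best answer**

Your primers are fine, and standard relative quantification will do.

This gene layout causes trouble when the antisense promoter also produces a sense RNA that splices an unannotated first exon onto the host's 3′ exons. Mouse cardiac Trdn is an example. A last-junction assay then adds two different RNAs together, and the remedy is a forward primer upstream of the internal promoter.

Your long reads settle that question. Such an RNA would appear as capped sense molecules beginning near intron 11 and continuing into exons 20 and 21. In both of your conditions, the molecules carrying those exons begin at exon 1. The junction therefore represents the isoform you want.

1. Harvest independent cultures under the same conditions you sequenced. Treat the RNA with DNase and reverse transcribe equal amounts.
2. Run a cDNA dilution series and plot Cq against log10 input. The amplification factor is E = 10^(−1/slope), which should be close to 2.
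3. Check that the product has the spliced size. This excludes genomic DNA and unspliced RNA as its source.
4. Run the samples with no-template and no-reverse-transcriptase controls. Include at least two reference genes that do not respond to depolarisation.
5. For every assay, calculate Q = E^(Cq of calibrator − Cq of sample), using pooled resting cDNA as the calibrator.
6. Divide the kinase Q by the geometric mean of the reference Q values. Compare the groups on a log scale, treating each independent preparation as one replicate.

You can describe the result as a change in the full-length kinase mRNA. Mention the long reads in your methods, since they establish what the amplicon measures in these cells. There is no need to order another primer pair.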